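A leaf with no detectable bioplastic five days after receiving the genes to make it seems to carry a useless construct. Yet five days is the schedule for fluorescent reporter proteins. The plastic, PHB, builds up slowly, and can be measured on day thirteen after a second round of gene delivery. Whenever a quick process sets the date for judging a slow one, lateness can pass for failure.

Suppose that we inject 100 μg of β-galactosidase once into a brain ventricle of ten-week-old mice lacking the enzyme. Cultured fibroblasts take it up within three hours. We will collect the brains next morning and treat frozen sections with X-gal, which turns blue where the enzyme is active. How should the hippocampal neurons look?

An overnight wait sounds generous only because cells in a dish are quick, and a slower destination may still look empty by then. The fibroblasts are our fluorescent reporter, and enzyme accumulating in neurons is our plastic. Expect blue mainly around blood vessels, with blank neurons that invite the conclusion that delivery has failed.

The leaf cannot tell us how long to wait. That is a fact about this enzyme in mice: hippocampal staining emerges between 24 and 48 hours, possibly because transport through tissue is slow, though the timing evidence is thin. Collect the main group at 48 hours and any second group at 72 to 96. Score neurons separately from vessels, and if only vessels stain, collect later before changing the dose.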